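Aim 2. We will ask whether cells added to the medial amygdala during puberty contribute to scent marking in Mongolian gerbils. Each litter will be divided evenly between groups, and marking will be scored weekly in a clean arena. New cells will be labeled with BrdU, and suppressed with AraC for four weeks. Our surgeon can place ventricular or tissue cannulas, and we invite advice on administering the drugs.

Review. Family differences in marking need not trouble us, since litters are balanced across groups. The open issue is that the convenient entry point, the ventricle, is remote from the cells of interest. Tissue can dispose of a drug faster than the drug spreads, leaving only a rim exposed. If that happens here, amygdala progenitors would keep dividing, and normal marking would be misread as evidence that their offspring are dispensable.

Limited rat evidence points this way. Even over four weeks, ventricular BrdU and AraC mainly affect periventricular progenitors, and seem neither to label nor to deplete new medial amygdala cells, probably because they are cleared first. Gerbils must be tested directly.

I recommend daily intraperitoneal BrdU in both groups, with a dose pilot guided by the customary rat range of 50–200 mg/kg. Before any behavioral work, compare ventricular AraC with vehicle, counting the amygdala and the anteroventral periventricular nucleus. A reduction in both would justify that route. If only the periventricular count drops, the applicants should consider local infusion and validate it in turn.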